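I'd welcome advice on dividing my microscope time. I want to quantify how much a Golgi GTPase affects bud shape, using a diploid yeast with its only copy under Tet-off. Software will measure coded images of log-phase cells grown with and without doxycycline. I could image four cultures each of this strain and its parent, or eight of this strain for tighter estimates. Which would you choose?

Scoring bias is the usual concern with shape, but automated measurement of coded images covers it.

What separates your options is that the second relies wholly on a stand-in for normal. If a stand-in partly mimics the treatment, the gap between them narrows, and replication cannot reopen it. Worm researchers encounter this with L-glucose, a supposedly inert version of the sugar that can provoke the same response as ordinary glucose and so mask it.

Your untreated strain, short of an allele and its native regulation, may already make misshapen buds. Eight cultures would then give you a precise underestimate.

Take the first option. A conditional strain can be functionally impaired with no repressor present, even at normal transcript level and growth rate, so bud shape itself must be compared with wild type. Make room also for an add-back carrying the gene with roughly 1 kb of each flank, and image all three under both conditions. Read the untreated samples first, check that the add-back reverses any abnormality, and report repressed against wild type as the total effect.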